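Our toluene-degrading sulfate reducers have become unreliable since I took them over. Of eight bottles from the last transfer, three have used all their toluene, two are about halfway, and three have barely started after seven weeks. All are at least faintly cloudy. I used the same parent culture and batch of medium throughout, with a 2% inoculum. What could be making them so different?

My best bet is that the bottles got different amounts of oxygen during transfer. A 2% inoculum carries little sulfide to scavenge it, so small handling differences can cause weeks of lag. Cloudiness could just be mineral precipitate.

First measure sulfide in all eight against uninoculated medium, expecting roughly 4 moles per mole of toluene degraded. Then consider these causes:

- Oxygen is likely if the slow bottles have lost their starting sulfide or their resazurin is pink, although colourless medium doesn't clear them. Use fresh reductant and nitrogen-flushed syringes.
- Uneven toluene dosing can inhibit some bottles, so compare starting concentrations. Keep it around 0.3 mM and refeed, or supply 2% in heptamethylnonane.
- Cells settle with the precipitates, making inocula uneven, especially if performance follows inoculation order. Swirl the parent before each withdrawal.
- Toluene loss without sulfide production means the apparently fast bottles leaked or their stoppers absorbed it. Use new PTFE-faced butyl stoppers and include a sterile control.

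For the next transfer, use 10% from a bottle with confirmed sulfide production, refed and actively degrading. Let the reduced medium stand overnight and discard any pink bottles. Keep the other good cultures as backups, and if the scatter persists, have an experienced colleague inoculate half the next set to separate technique from materials.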